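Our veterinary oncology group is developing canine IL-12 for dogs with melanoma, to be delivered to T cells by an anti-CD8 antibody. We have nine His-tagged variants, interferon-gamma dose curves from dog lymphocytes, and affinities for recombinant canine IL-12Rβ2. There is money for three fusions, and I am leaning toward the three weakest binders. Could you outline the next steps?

Let binding to whole dog cells decide which three you build. A variant with poor IL-12Rβ2 affinity may still attach through IL-12Rβ1, and an antibody probably adds little to a cytokine that is already anchored.

1. Titrate all nine and wild type on cells expressing both canine receptor chains, from roughly 10 pM to 1 µM, making sure wild type saturates. Detect the His tag by flow cytometry, subtract staining of receptor-negative cells, and confirm on activated dog T cells.
2. Keep variants that have lost most cell binding but still signal at high doses. Look first at p40 interface changes, and set aside weak agonists that stain normally.
3. Fuse each choice to anti-CD8 and to an irrelevant antibody. On CD8-positive responders, divide the control EC50 by the targeted EC50. A value near one means that targeting gained nothing.
4. Check that any gain vanishes on CD8-negative responders and shrinks with free anti-CD8.

This guidance rests on very few mouse and human designs, so your fusion comparison must establish whether it holds in dogs.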